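Prion clumps in yeast go on capturing soluble protein after you stop protein synthesis. With stable prion variants, the soluble pool therefore shrinks. A mutant that releases protein from the clumps may merely hold that pool level, and anyone insisting on an increase will call it inert.

Likewise, a metabolite that carries a drug's effect can become scarcer inside treated cells, possibly because they export it. Shortlist only the biggest increases, and you discard it. In both cases, supply is being judged from a pool that also has a drain.

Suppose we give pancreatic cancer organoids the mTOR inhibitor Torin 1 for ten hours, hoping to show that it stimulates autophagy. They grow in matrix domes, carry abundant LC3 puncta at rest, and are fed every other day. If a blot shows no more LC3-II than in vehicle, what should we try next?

LC3-II is our soluble protein, or our metabolite. Autophagosome formation supplies it, and lysosomes drain it. Here, though, one treatment can speed both, so we need to close the drain experimentally. Otherwise we might declare responsive organoids resistant.

In renal carcinoma cells with high basal flux, an active mTOR inhibitor can lower LC3 within hours through faster clearance. For organoids that is only a suspicion, so test it before raising the dose. Run trusted Torin 1 and vehicle, each with and without chloroquine, piloting around 40 µM and watching viability. Chloroquine alone must accumulate LC3-II, and drug alone should abolish phospho-S6. Let three independent runs establish the direction before you define a positive response. If clearance explains a fall, chloroquine should prevent it, and if formation has increased, the combination should exceed chloroquine alone.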